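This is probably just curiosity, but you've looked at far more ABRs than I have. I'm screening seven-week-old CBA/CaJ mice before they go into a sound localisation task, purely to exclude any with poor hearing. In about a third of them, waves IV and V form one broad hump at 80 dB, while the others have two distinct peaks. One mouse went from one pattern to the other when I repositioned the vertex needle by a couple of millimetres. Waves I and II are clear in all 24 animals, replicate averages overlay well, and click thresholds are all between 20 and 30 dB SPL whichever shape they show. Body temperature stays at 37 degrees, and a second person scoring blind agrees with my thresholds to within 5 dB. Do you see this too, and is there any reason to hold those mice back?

There is no reason to hold those mice back. I don't have recordings of my own, but merging of waves IV and V is a familiar normal variant. The later waves sum activity from several overlapping brainstem generators, so their separation depends on electrode position, as you showed by moving the needle.

Click thresholds of 20 to 30 dB SPL, clear early waves and repeatable averages are what you want from young CBA/CaJ mice, and your temperature control and blind scoring make those thresholds trustworthy. The shape gives you no grounds to expect poorer localisation.

For the remaining screens, I would keep things simple:

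1. Base exclusion on a threshold cutoff chosen in advance, and note in the protocol that a fused IV/V complex is acceptable.
2. Place the vertex needle by a fixed landmark, such as the midline between the ears, to make traces easier to compare. There is no need to prolong anaesthesia chasing two peaks.
3. Keep calling threshold as the lowest level with any repeatable response. If you ever want latencies or amplitudes, use wave I and label the hump as IV/V rather than forcing a split.

All 24 can go into the task. Save the two traces from the mouse that switched patterns, as they make a good example for whoever learns the screen next.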